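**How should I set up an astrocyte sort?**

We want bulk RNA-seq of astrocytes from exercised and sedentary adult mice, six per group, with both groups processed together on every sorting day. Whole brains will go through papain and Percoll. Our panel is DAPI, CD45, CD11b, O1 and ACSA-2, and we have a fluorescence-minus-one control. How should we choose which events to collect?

**Best answer**

Batch effects are the usual worry, but running both groups together each day keeps them from lining up with treatment.

Look instead at your reliance on a single positive identifier. A reputation for specificity covers only what somebody has examined, and anything else selected gets attributed to the target. Mouse geneticists meet this with γGT-Cre, a kidney gene-deletion tool that also acts in the spine even when a leg bone tests negative. Spinal deformities, possibly caused locally, can then be blamed on the kidney.

Here, the unintended catch is material that stains moderately for ACSA-2. If its share differs between groups, you could report a change in sort composition as an astrocyte response to exercise.

Specifically, ACSA-2-intermediate events add both neuronal and endothelial RNA, even among live singlets negative for CD45, CD11b and O1. Don't count on adult neurons dying during digestion. Their fragments could pass as DAPI-negative events, although the RNA's physical source is unproven.

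Keep your exclusions, then draw separate high and intermediate gates. Their forward and side scatter profiles differ, which helps you place the boundary. Pilot high-only, combined and unsorted samples by qPCR for Aldh1l1, Snap25 and Pecam1, tightening the gate if the last two remain poorly depleted. Then collect only ACSA-2-high cells, using identical criteria in both groups.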